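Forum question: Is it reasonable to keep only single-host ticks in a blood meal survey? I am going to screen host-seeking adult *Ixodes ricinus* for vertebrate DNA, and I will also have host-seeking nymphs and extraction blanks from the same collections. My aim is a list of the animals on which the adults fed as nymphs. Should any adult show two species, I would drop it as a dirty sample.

Best answer: An adult has two meals behind it, and in laboratory *I. ricinus* fed through membranes, the larval one is detectable in some adults, sometimes on its own. Your filter could therefore discard real mixtures while keeping larval hosts under the wrong name. Not every lab gets the same result, so find out what your setup does.

Start cheaply by comparing repeatable two-host signals in adults, nymphs and blanks. More in adults suggests that larval DNA persists, although equal rates do not exclude it.

In either case, go on to adults reared on two known bloods, one per stage, including newly molted individuals. Compare them with adults that never had the larval blood. If the larval host appears more often than in those controls, give up stage calls. If it appears equally in both, fix contamination or assay specificity and rerun. Sparse detection of any meal settles nothing.

Frequent nymphal detections with no larval ones justify your list for the assay, hosts and ages covered. Short of that, keep the mixtures and label every adult's hosts "larval or nymphal meal, stage unresolved."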